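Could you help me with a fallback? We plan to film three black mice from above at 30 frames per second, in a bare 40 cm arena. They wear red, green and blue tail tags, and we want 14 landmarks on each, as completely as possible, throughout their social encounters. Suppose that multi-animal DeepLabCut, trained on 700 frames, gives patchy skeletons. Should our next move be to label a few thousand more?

Consider what the software faces in an encounter: similar bodies overlap, and it has to decide which parts belong together. A tracker that detects points, assembles them and then links them over time can lose a good detection at either later stage. That is probably why multi-animal mode drops points and swaps identities during contact.

Your gaps would therefore cluster in the very encounters you want to study. Extra labeling barely helps with this, so you could spend weeks and have much the same holes.

Your tags offer another route. For a fixed, visible group of distinguishable mice, a single-animal project can recover more correct points in contact, because it predicts every named point. Set `multianimal=False` and define 42 body parts, such as `red_nose`, `green_nose` and `blue_nose`, with skeleton links only within each mouse. Reuse your annotations, named by tag color, and add about 200 frames per round, rich in contacts, until held-out accuracy levels off.

Misplaced points can increase, so flag sudden jumps and impossible body lengths. Then compare both projects on hand-labeled crowded scenes, and keep the one that gets the larger share of all true points right.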